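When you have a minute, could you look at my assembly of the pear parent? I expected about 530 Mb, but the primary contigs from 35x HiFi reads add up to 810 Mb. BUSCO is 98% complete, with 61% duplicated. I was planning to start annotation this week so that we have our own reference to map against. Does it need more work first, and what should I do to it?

Yes, it needs more work first. An extra 280 Mb with 61% duplicated BUSCOs almost certainly means that both haplotypes of this heterozygous pear remain in the primary contigs. Annotating now would count alleles as separate genes and split your mapped reads between them.

To confirm, map the HiFi reads back with minimap2 using the map-hifi preset and plot depth. Regions assembled twice will sit near 17x and those represented once near 35x, assuming you calculated coverage on 530 Mb. Run GenomeScope on 21-mer counts too, for an independent size estimate.

Then run purge_dups, checking its automatic cutoffs against your histogram. The boundary between the peaks should fall around 26x. Aim for roughly 500 to 550 Mb with completeness still near 98%. Don't chase zero duplication, because pear has an ancient whole genome duplication and good assemblies often retain around 25 to 40% duplicated BUSCOs. If completeness drops more than a point or so, relax the purge and look for the lost genes in the removed contigs.

If purging works poorly, reassemble with current hifiasm, setting --hom-cov to the homozygous peak, since misidentifying it can cause this problem. If you already used hifiasm, look at the hap1 and hap2 outputs first, as they may be near the right size. With Hi-C or reads from this tree's parents, I'd go straight to a phased assembly and use one haplotype for routine mapping.

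Before annotating, remove organelle and contaminant contigs and check the result with Merqury. For chromosomes, scaffold with Hi-C or a genetic map, or use RagTag against a published pear genome, accepting that it borrows that genome's order. Then fix the sequence names, soft-mask repeats with RepeatModeler and RepeatMasker, and run BRAKER3 with RNA-seq and protein evidence. Purging and checking should take only a day or two.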